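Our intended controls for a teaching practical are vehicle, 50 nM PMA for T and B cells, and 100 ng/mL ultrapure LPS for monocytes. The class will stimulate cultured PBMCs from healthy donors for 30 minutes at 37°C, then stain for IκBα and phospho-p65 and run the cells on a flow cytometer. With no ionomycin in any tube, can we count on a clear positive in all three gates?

Yes. These are the cells, doses and timing for which the controls are established.

Each histogram is built from single cells. If a fraction f responds, the stimulated distribution is

H = f × activated + (1 − f) × resting.

A clear positive needs a large f and good separation between the two states. Your concern amounts to supposing that f will fall well below one in T cells without ionomycin.

PMA, however, switches on protein kinase C, which leads to IκB kinase activation. In both T and B cells f is essentially one, so the resting term vanishes. The whole peak moves toward less IκBα and more phospho-p65.

Monocytes show no robust displacement with PMA, but LPS displaces them strongly. For T and B cells given LPS, f is effectively zero at 30 minutes. Covering three gates therefore takes both stimuli.

To catch handling faults, rehearse with one donor, adding a PMA plus ionomycin comparison and counting the monocytes recovered. Then give the class the three tubes exactly as planned.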